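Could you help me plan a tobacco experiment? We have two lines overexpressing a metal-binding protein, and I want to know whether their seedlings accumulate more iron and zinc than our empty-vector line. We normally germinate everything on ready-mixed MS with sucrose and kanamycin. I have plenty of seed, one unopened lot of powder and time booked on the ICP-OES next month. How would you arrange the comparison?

A seedling's metal content arises from its genotype acting on whatever the medium makes available, and chelators change that availability. Some MS premixes contain citrate, at around 50 µM, although the standard formula has none. Citrate can lower seedling iron and open a zinc gap between genotypes. Using one lot cannot cancel unequal responses, and elemental analysis of the medium will not detect citrate.

1. Above all, prepare your baseline from separate salts. Per litre, use 1650 mg NH₄NO₃, 1900 mg KNO₃, 370 mg MgSO₄·7H₂O, 170 mg KH₂PO₄ and 440 mg CaCl₂·2H₂O, dissolving the calcium separately.

2. From 1000× stocks, supply final amounts per litre of 6.2 mg H₃BO₃, 16.9 mg MnSO₄·H₂O, 8.6 mg ZnSO₄·7H₂O, 0.83 mg KI, 0.25 mg Na₂MoO₄·2H₂O and 0.025 mg each of CuSO₄·5H₂O and CoCl₂·6H₂O. Supply 27.8 mg FeSO₄·7H₂O with 37.3 mg Na₂EDTA·2H₂O from a 100× stock stored dark.

3. Check your additives for citrate. Omit kanamycin if the lines are homozygous, since it can lower iron further.

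4. Divide each batch and add 0, 0.5 or 1 mL of 100 mM citrate per litre, giving 0, 50 and 100 µM. Bring each to pH 5.7 with KOH, add agar and autoclave.

5. Ask for your powder's complete composition, including stabilisers, and include it as a fourth medium.

6. Grow every line on every medium, with at least three replicate pools. About 200 seedlings at day 10 suits Arabidopsis, so adjust for tobacco. Match ages exactly and add a later harvest, because differences can emerge with age even without citrate.

7. Calculate line-to-control ratios for each metal and test the genotype-by-citrate interaction. Steady ratios suggest citrate matters little. If the powder disagrees with your baseline, see whether matching its citrate reproduces the result.

8. Report the medium's source and citrate level, calling any citrate-dependent difference conditional.

The evidence comes from limited Arabidopsis work, so these plates are your check on whether tobacco behaves similarly.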